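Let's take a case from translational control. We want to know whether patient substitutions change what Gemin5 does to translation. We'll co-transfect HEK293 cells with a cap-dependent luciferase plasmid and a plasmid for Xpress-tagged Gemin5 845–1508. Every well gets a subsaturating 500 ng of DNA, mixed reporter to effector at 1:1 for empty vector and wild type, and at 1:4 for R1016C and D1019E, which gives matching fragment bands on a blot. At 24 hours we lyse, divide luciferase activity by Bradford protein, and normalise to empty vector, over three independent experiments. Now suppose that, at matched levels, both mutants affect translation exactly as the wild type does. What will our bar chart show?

Your signal starts with the reporter plasmid, so follow how much each well receives. With the total fixed at 500 ng, a 1:1 mix gives empty-vector and wild-type wells 250 ng of reporter. A 1:4 mix gives the mutant wells only 100 ng, alongside 400 ng of effector. Matching the Gemin5 bands has therefore cut the reporter dose to 40%.

Because you are below saturation, reporter mRNA and luciferase should fall roughly in proportion. Nothing later restores the difference. Bradford measures total cell protein, which barely depends on reporter dose, and normalising to empty vector divides every bar by the same value from a 250 ng well. The blot confirms equal effector protein but says nothing about reporter mRNA.

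Ordinary variation in co-transfection would add scatter and tend to average out over three experiments, whereas this 2.5-fold difference recurs every time. Competition from the extra effector promoter could lower the mutant bars a little further, but that is probably secondary. To erase the gap, 100 ng of reporter would have to yield as much as 250 ng, which is implausible under your conditions.

Your chart will show empty vector at 1, wild type at whatever its true effect is, and both mutants at roughly 40% of the wild-type bar. If wild type gives 1.5, for example, R1016C and D1019E will each give about 0.6. They will appear to have lost stimulation and even to repress translation, although they behave exactly like wild type.

To fix it, keep the reporter at 100 ng in every well, and use either 400 ng of mutant, 250 ng of wild type plus 150 ng of empty vector, or 400 ng of empty vector. Recheck the bands and measure luciferase mRNA by RT-qPCR on DNase-treated RNA, so that you can report activity per transcript. The mutant and wild-type bars should then match.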